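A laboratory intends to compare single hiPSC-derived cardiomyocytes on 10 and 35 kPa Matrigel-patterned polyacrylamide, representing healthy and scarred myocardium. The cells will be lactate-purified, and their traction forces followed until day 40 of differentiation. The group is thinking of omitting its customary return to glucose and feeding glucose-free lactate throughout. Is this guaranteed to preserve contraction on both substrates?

It is not guaranteed. In WTC-11 cells on such gels, continued lactate can maintain force among the cells still measurable, with a slight rise at 10 kPa and a plateau at 35 kPa. Findings vary between laboratories, however, and another line may respond differently.

The customary feeding has its own hazard. Cells returned to glucose can be larger and stronger on day 20, yet go on to weaken and drop out sooner. A brief trial can thus reward the medium that performs worse later. The essential precaution is to compare the two all the way to the endpoint, keeping any medium that already works in routine use.

1. Purify one batch in glucose-free lactate for four days, beginning on day 12.
2. Return half to glucose. Maintain the rest in glucose-free RPMI 1640 with glutamine, B27 and sodium DL-lactate, using 4 mM at passaging and as the starting concentration for maintenance.
3. On day 17, plate each half at both stiffnesses in its current medium plus 5 µM Y-27632 and 5% KnockOut Serum Replacement. Wash these out after 24 hours and feed on alternate days.
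4. Locate about 100 cells in each of the four conditions. Record those same cells at 1 Hz on days 20, 30 and 40.
5. Tabulate counts, geometric mean force and force relative to day 20. Distinguish detachment from loss of beating, and end with a live/dead stain.
6. Repeat with a fresh batch to confirm any advantage of lactate.

Lactate does not abolish losses. About two thirds of measurable cells can drop out on soft gels, so try three times the required final number first. Stiff gels may need more.

Where detachment dominates or neither medium performs well, improve adhesion before trying mixed fuels or fatty acids. Otherwise, retain glucose if it does at least as well, and adopt lactate if it better preserves both force and cell numbers.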